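A tube of empty plasmid DNA can test negative for endotoxin and still slow tumours when injected repeatedly into mice. Detergent extraction largely removes the activity without changing the sequence, so it probably belongs to a contaminant that the test overlooks.

A jar labelled fucoidan, a sulfated seaweed polymer, can give respectable carbohydrate bands in an infrared spectrum while holding no detectable fucoidan. Another supplier's jar may be rich in it. With both tube and jar, a limited check lets the properties of one preparation pass for those of the named substance.

Worked case.

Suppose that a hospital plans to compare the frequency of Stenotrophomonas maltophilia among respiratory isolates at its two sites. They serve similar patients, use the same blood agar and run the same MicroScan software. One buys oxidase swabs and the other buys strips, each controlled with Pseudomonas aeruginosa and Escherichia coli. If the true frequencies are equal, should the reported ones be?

The swabs and strips are two preparations under one test name. Their controls, like the endotoxin assay and the carbohydrate bands, can be satisfied while a difference goes unseen. The reported frequencies may therefore diverge, and a purchasing decision be mistaken for epidemiology.

The direction has to be learned from bacteriology. Some products read a portion of S. maltophilia isolates as positive, and that entry suffices for MicroScan to assign another non-fermenter. A site using such a product will tend to report too few.

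Because the cause is unknown, there is nothing to extract or assay. Instead, run both products on the controls and ten or more confirmed S. maltophilia from the same overnight plates. Adopt at both sites the one that reads these negative while detecting P. aeruginosa. Cross-check suspect positives, keep those found by both, and recalculate overturned biotypes from the original wells before comparing frequencies.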